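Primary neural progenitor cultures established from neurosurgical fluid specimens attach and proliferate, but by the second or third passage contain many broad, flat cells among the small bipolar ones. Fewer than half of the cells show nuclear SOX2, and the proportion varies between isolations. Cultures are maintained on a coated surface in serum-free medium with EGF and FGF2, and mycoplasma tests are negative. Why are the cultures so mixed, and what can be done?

Most likely you are carrying over non-neural cells that outgrow the progenitors. Surgical fluid contains meningeal or fibroblast-like cells, macrophages and choroid plexus cells in proportions that differ between patients, and adherent culture retains them. The other main possibility is that progenitors are differentiating into flat astrocytes, encouraged by residual blood, fading FGF2 or sparse plating.

To distinguish these, stain an early and a current passage for SOX2, GFAP, a fibroblast marker such as PDGFR beta or collagen I, and CD45, adding cytokeratin if you see cobblestone patches. Fibroblast marker staining without SOX2 or GFAP points to carryover, while strongly GFAP positive, Ki67 negative flat cells suggest differentiation. Nestin alone won't separate them, and radial glia can also express GFAP.

For carryover, enrich at the first passage. I would grow the cells at about 100,000 per mL in low attachment plates for 7 to 10 days, then dissociate the spheres onto polyornithine and laminin. A brief Accutase treatment also helps, since the small bipolar cells usually lift first and leave the flat ones behind. If mixtures persist, use CD133 magnetic selection or flow sort CD133 positive, CD45 negative cells.

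For differentiation, wash fresh specimens well and remove red cells, use 20 ng/mL each of freshly added EGF and FGF2, and feed at least every other day. Replate at 30,000 to 50,000 cells per square centimetre and split at about 80% confluence.

If your specimens come from ventricular lavage for preterm haemorrhage, ask for the first bloody CSF, drawn before irrigation, and culture it alone. The washings tend to give a lower proportion of CD133 positive progenitors even after passaging, so pooling probably reduces purity. To see whether this explains your variation, grow both separately from the same infants.

Recheck SOX2 two passages later, aiming for over 80%. If a culture is already overrun, return to the earliest frozen stock, and record donor age, sampling site and any irrigation, since some specimens simply contain few progenitors.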